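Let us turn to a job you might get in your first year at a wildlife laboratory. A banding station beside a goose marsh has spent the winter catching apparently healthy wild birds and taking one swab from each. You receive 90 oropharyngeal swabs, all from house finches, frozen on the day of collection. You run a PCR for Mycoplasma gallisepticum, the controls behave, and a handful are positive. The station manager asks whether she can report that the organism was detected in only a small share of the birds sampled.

She can, and it is worth seeing why. There is a setting in which a low figure from throat swabs should worry you, namely a search for carriers among healthy wild geese. The mycoplasmas typical of geese inhabit the cloaca and reproductive tract. Sample the throat in those birds and you overlook most carriers, so you would ask for cloacal swabs before calling carriage rare.

Now look at the labels on our tubes. They say house finch. In finches, M. gallisepticum occupies the conjunctiva and upper airway, so the station swabbed a place where the organism lives. The marsh is merely where the nets stood, and you have no reason to send anyone back for cloacal samples.

So do the ordinary calculation. Divide the number of positive finches by 90 and attach a binomial confidence interval. Name the host, the swab site and the assay, and call the result a detection rate, since no single swab finds every infection. Then tell the manager that her sentence can go into the report.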